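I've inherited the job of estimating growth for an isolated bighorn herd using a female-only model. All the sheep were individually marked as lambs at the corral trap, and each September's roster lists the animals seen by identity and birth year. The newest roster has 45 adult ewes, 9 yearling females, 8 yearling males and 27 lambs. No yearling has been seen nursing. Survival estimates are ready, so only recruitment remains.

A quick lambs-per-ewe figure would shortchange recruitment if yearlings were hiding among the ewes. That happens when observers judge age by appearance and take young animals of either sex for adult females. In that setting I would pool all yearlings into the denominator and count yearling females twice in the model.

Here, though, each sheep was marked as a lamb and is listed by birth year. My 45 ewes really are adults, and there is no dilution to undo.

I'll take the ordinary ratio, R = 27 / 45 = 0.60, and halve it to get 0.30 female lambs per adult ewe. That applies to the adults present at the same September count as the lambs, meaning the surviving adults and surviving yearlings from the year before. With yearling and adult survivals SY and SA, my top row for lambs, yearlings and adults is [0, 0.5 × R × SY, 0.5 × R × SA], using R from the September being predicted.

As a check, 0.60 × 45 gives back 27 lambs. I'll treat the other years the same way.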